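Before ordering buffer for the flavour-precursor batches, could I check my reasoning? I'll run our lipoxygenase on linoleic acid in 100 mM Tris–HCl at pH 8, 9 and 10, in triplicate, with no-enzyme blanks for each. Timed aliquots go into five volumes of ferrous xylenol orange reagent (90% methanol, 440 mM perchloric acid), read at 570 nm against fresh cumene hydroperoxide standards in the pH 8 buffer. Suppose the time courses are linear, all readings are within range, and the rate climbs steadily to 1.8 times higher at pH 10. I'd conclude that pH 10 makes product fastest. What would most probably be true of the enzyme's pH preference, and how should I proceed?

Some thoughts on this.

A higher rate at pH 10 is believable, since some lipoxygenases favour alkali and linoleate dissolves better there. The blanks cover autoxidation, and linear time courses argue against enzyme decay or oxygen depletion. Tris buffers poorly at pH 10, but downward drift would hardly manufacture this trend. Cumene hydroperoxide may respond differently from the product, though a constant factor would cancel in the ratio.

Is the colour yield constant, then? After mixing there is about 367 mM acid against 17 mM Tris, so differences in neutralization are small. But the buffer also brings chloride from its titration. At pH 8 it contains roughly 55 mM, at pH 9 about 11 mM, and at pH 10 about 1 mM. The pH series is therefore also a steep chloride series, ending at about 9, 2 and 0.2 mM in the assay.

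That could matter because chloride binds ferric iron, much more strongly in methanol than in water, whereas perchlorate barely coordinates it. In such strong acid, xylenol orange is heavily protonated and competes less well for the iron. I would therefore expect less colour per hydroperoxide at pH 8, and standards in that buffer would make the pH 9 and 10 samples read high. Blanks would miss this change in slope, and the time courses would remain linear.

I think it somewhat more likely than not that the apparent gain is substantially inflated by detection. The true profile could be fairly flat or peak at pH 8 to 9, although I cannot calculate the size of the bias.

Before ordering, I would make a hydroperoxide standard curve in each of the three buffers and recalculate the rates against the matching curve. I would choose pH 10 only if its advantage survives that correction.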